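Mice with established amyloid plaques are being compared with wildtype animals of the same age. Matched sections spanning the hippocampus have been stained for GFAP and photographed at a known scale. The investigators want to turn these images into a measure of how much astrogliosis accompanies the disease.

Whole-hippocampus coverage is the customary score, but it lets losses cancel gains. Stained area equals large-cluster area plus scattered area. If scattered staining shrinks more than clusters grow, the total drops below wildtype despite focal astrogliosis.

Therefore, recover the cluster term by size-filtering the same thresholded mask, piloting a minimum near 1400 µm². Divide total and retained areas by region area, and report both percentages per animal and subregion. The drop is not found consistently across laboratories, so check your own direction using overlays and nearby cutoffs.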